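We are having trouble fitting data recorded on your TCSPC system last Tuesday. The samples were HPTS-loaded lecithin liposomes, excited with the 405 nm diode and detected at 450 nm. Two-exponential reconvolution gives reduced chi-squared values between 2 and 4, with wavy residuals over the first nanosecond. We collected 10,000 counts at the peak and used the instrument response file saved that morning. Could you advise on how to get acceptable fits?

The likeliest problem is the model. Protonated HPTS decays nonexponentially because the released proton can recombine with it, and membrane-associated dye can add further components. Try three exponentials with the time shift and background free. If you removed the outside dye, start the fast component near 200 ps and let it float, since proton transfer inside phosphatidylcholine vesicles can run at roughly half the bulk rate. If a component near 5 ns appears, it is probably deprotonated emission leaking through. Report the mean lifetime rather than assigning each component to a species, or use a geminate recombination model if you need rate constants.

The next suspect is excitation light scattered by the liposomes, especially if the misfit is worst at the peak. Add a scatter term shaped like the instrument response.

The response file could also be mismatched, since timing drifts and a diode's pulse shape changes with its power setting. A free shift corrects drift but not shape, so suspect this if the rising edge still fits badly.

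If refitting fails, remeasure with a 420 to 430 nm long-pass filter, magic-angle polarization and a count rate below 1% of the repetition rate. Record a fresh response at the same diode power, without the filter, and include dye-free liposomes to reveal scatter. HPTS at pH 10, detected at 510 nm, is a useful check: it should give a single lifetime near 5.4 ns, so wavy residuals there point to the instrument. Aim for chi-squared below about 1.3 with featureless residuals.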